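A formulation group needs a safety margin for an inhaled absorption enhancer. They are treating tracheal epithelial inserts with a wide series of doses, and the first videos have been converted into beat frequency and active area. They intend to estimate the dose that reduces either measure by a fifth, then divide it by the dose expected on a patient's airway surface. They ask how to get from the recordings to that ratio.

The usual approach trusts frequency wherever active area is large enough, but that check is circular. Write a pixel's fluctuation as x(t) = c(t) + m(t) + noise, where c comes from cilia on living epithelium and m from other motion, possibly debris or detached cells.

Area counts pixels where x fluctuates strongly, and frequency is the dominant rate in those pixels. When tissue dies, c vanishes but m need not. Both outputs can therefore persist or rebound, raising the fitted effect dose and exaggerating the margin.

It follows that validity requires a measurement independent of x. Run resazurin on the filmed inserts and calculate V = 100 × (sample − blank)/(vehicle − blank) within each donor and run. When V is below 50 and LDH release, barrier collapse or histology corroborates it, withhold the insert from both fits. Derive the margin from survivors, including those with little active area, and report the cytotoxic doses alongside it.

The value 50 is not derived or validated. Verify it with pilot histology, then see whether using 30, 70 or no cutoff changes the margin.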